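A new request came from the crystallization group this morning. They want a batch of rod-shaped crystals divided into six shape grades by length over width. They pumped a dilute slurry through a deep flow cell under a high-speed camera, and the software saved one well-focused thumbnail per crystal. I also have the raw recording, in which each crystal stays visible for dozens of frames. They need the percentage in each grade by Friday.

Good focus doesn't tell me that a rod is lying flat. Tilt multiplies its apparent length by roughly the cosine of the angle while barely affecting width, so thumbnails will make this batch look stubby. I'll track each crystal and measure its most broadside frame, even when the thumbnail seems fine. I don't know how many grades will change, so I'll compare both readings on a subset. If tracking fails, I'll merge grades and flag the aspect ratios as probably low. Rods that never turn broadside will read short regardless.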